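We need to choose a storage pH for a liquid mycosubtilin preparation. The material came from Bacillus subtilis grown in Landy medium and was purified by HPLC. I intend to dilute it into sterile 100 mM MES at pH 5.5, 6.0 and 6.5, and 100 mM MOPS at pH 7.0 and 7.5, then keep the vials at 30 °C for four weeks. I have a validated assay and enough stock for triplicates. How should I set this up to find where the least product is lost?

Choosing buffers by pKa, as you have done, is appropriate here. MES is a concern when living B. subtilis cells are making lipopeptides, because at 100 mM it can suppress production and make low pH look falsely poor. For those cultures, you would use MOPS alone and tolerate a little more drift. Your mycosubtilin is already made and purified, so there is no production to suppress. Keep both buffers and proceed as follows.

1. Prepare each buffer, adjust its pH at 30 °C and filter-sterilize it. MES has a pKa near 6.1 and MOPS near 7.2, so together they cover your range.

2. Add the same amount of sterile stock to each solution. Stay below the solubility limit, and keep any solvent carried over from the stock equal throughout.

3. Fill identical, tightly sealed vials, allowing three for each pH and sampling day. Include buffer blanks, and store everything in the dark at 30 °C.

4. Assay the first set immediately, then open fresh vials on days 3, 7, 14 and 28. Record the pH and any cloudiness each time.

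5. Measure intact mycosubtilin against fresh standards, and look for new peaks. If the concentration falls, assay a methanol extract of any sediment and of the emptied vial. This helps distinguish degradation from precipitation or adsorption.

6. Calculate the percentage remaining as 100 × concentration on the sampling day ÷ concentration on day zero. Plot the mean and spread against time for each pH.

7. Choose the condition that keeps the most intact product in solution. If several agree within the precision of the assay, take the one that best suits the intended use.

Report the chosen buffer, pH and temperature together, as you would for any storage condition.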